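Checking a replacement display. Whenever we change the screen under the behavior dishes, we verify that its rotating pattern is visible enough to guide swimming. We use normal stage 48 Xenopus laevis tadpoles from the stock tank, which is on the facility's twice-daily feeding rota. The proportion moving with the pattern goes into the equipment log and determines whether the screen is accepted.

1. Move the tadpoles into clean medium 24 hours ahead and mark the tank "Do not feed." Full tadpoles often swim too little to show a direction, making a good screen look faulty.
2. Keep food out of the test dishes. Feeding before and during a session belongs to avoidance training.
3. If few follow, count stationary animals and look for leftover food before adjusting the display, since stillness says little about visibility.
4. Feed as soon as you finish, and log activity and health, because 24 hours is a working rule whose optimum is unknown.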